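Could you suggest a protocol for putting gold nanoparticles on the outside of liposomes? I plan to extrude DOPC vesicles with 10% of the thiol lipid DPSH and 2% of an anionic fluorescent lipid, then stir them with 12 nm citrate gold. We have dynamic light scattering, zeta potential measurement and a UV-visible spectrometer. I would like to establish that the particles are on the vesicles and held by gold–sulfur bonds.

Make the vesicles positive before they meet the gold. Your fluorescent lipid and the phosphate of DPSH give the membrane a negative charge, which repels citrate gold. With that composition, stirring leaves the particles free despite the thiols.

1. Combine 63% DOPC, 25% of the cationic lipid DOTAP, 10% DPSH and 2% fluorescent lipid by mass. This is the change that gets the gold attached.
2. Hydrate the dried lipids in 10 mM Tris and extrude through 100 nm pores.
3. Add 100 µL of vesicles at 3 mg/mL to 220 µL of citrate gold, about 1 mM in gold atoms. Stir at 350 rpm for 2 h at room temperature.
4. Measure light scattering on the product and on each component. Look for a Z-average roughly 15–45 nm above that of bare vesicles, polydispersity around 0.2 or lower, and no free-gold peak. Do not judge by the main peak, which can grow without attachment.
5. Confirm that the plasmon band has moved to a longer wavelength.
6. Repeat with DOPC in place of DPSH. Gold–sulfur bonds are the probable anchor, but DOTAP might hold the particles by charge. If this control also binds gold, attachment alone cannot support a covalent claim.

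The product will remain positive. Where that is unacceptable, take DOTAP-free vesicles at 9 mg/mL and add 1 M HCl until their zeta potential is positive. Add 100 µL to 220 µL of gold in 50 µL portions, 3 min apart. Stir for 2 h and dialyze overnight at 6 °C against 1 L of 10 mM Tris. Gold on its own aggregates at this acidity, pH 2.3, and support for this route comes mostly from light scattering.

Nothing in your aim rules out a positive product, so use DOTAP and prepare the thiol-free batch alongside it.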